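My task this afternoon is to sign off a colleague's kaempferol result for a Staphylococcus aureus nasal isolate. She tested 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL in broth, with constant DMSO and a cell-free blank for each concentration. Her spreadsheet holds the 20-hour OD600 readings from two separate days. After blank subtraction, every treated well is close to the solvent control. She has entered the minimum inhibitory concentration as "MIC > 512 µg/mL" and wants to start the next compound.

A negative kaempferol result would worry me if it rested on one or two high doses. Some flavonols hold S. aureus back at the MIC but lose their effect at twice or four times that level, so testing only the top can miss them. Others take high doses to work, or kill with no recovery. That is why a negative needs twofold coverage of about 8–512 µg/mL, with all wells read.

Her series already covers that span and continues down to 2 without skipping a step. Even a window one dilution wide should have appeared, and no well shows a dip on either day. The blanks account for color and precipitate, and the solvent never changed. The ordinary reading is right.

It doesn't trouble me that kaempferol is sometimes reported as active. Results differ among labs and strains, which is why it has to be checked on the isolate in hand, as she has done.

I'm approving "MIC > 512 µg/mL" for this isolate at 20 hours, with the tested range beside it. She can go ahead.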